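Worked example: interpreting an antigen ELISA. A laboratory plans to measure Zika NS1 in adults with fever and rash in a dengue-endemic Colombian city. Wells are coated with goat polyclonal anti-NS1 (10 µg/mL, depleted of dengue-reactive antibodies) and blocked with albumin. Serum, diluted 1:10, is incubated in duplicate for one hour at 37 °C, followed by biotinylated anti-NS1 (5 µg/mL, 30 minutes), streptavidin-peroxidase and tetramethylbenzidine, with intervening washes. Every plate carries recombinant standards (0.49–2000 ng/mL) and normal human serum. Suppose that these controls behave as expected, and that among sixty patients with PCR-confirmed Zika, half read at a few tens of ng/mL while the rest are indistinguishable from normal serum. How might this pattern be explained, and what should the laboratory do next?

I would start with how close the positives are to the assay's floor. A few tens of ng/mL in serum becomes a few ng/mL in the well. The lowest standard corresponds to about 5 ng/mL in serum, and the real detection limit may be higher. A severalfold difference between patients could therefore produce this split. That is plausible because Zika generally yields much less circulating NS1 than dengue, levels change with illness day, and PCR is far more sensitive.

Could antibodies from earlier dengue be hiding the antigen? Many of these adults will have them, and the controls would not reveal masking. However, those antibodies recognise shared epitopes, whereas the depleted capture reagent recognises mainly Zika-specific ones, at several sites. Steric hindrance or competition with the detector could still tip borderline samples under the cutoff. To conceal abundant NS1 in half the patients, though, they would have to block most binding, which seems less likely than there being little antigen.

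My reading is that NS1 is low and straddles the detection limit, giving about 50% sensitivity, so a negative result cannot exclude Zika. I would establish the detection limit in local negative sera, compare readings with illness day and PCR cycle threshold, and check spike recovery in a few nonreactive patient samples, pursuing immune-complex dissociation only if recovery is poor. The main effort should go into sensitivity, through less serum dilution or stronger signal amplification, with specificity rechecked on acute dengue sera and PCR retained for diagnosis.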